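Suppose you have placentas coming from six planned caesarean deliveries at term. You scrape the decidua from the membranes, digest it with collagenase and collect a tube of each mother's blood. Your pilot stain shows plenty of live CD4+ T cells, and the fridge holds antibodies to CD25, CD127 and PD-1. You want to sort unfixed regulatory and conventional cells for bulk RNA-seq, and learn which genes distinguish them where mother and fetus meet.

Your instinct will be to collect CD25-high CD127-low cells. Do that for the blood, with CD25-low CD127-positive cells for comparison. In decidua, however, some Tregs carry CD127, and you would send them to waste. So order a CD26 antibody, plot it against CD25, and collect CD25-high CD26-low cells whatever their CD127.

Now, what do you compare them with? Leave a gap below that gate and take all the CD25-low and intermediate cells. Keep the PD-1-high ones, because those lacking FOXP3 are probably conventional effectors, although they have been called regulatory. Remove them and you compare activated Tregs with resting cells, so shared activation genes look Treg-specific.

The evidence is thin and laboratories disagree, so check this yourselves. Surface-stain spare digest from several donors, fix it, and stain for FOXP3 and Helios. Count the double-positive cells inside each candidate gate. Divide by everything in that gate for purity, and by all double-positive CD4+ cells for recovery. Choose using both numbers, then restain your sorted fractions. Allow for roughly a fifth of your Treg fraction not being double-positive.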